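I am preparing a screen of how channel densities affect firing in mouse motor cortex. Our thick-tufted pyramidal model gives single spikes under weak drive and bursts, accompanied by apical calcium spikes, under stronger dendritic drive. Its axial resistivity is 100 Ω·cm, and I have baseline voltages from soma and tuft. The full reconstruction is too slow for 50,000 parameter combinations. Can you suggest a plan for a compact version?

The customary route is to fuse branches while conserving axial resistance and then make up the lost area. Its weakness is that the tree ends up shorter, crowding the dendritic spike generator against the soma. Purkinje models are liable to lose their tonic phase that way. Yours is more likely to stop bursting, perhaps even at high calcium conductance, and your screen would then dismiss channels that matter. Adding membrane load leaves the distance missing, so rebuild it explicitly.

First, carry the soma over intact and reduce the dendrites to a chain of three cylinders. From the radii rᵢ and lengths lᵢ of the branches in each, set its radius to √(Σrᵢ²) and its length to Σ(lᵢrᵢ)/Σrᵢ.

Second, separate that chain from the soma with a narrow stalk a few hundred micrometers long, containing the dendritic conductances. The stalk and first cylinder take smooth-dendrite capacitance, and the remaining two take the spiny value.

Third, find C, the ratio of reconstructed to simplified dendritic area. Apply it as a multiplier to dendritic capacitance, calcium shell depth and the densities of channels, pumps and exchangers.

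Fourth, and most important, fit the stalk's dimensions at 100 Ω·cm before varying any channels, keeping C current. Require single spikes under weak drive and bursts under strong drive. Expect a window of usable lengths, with bursting failing on either side, so test shorter stalks as well as longer ones. A length fitted at another resistivity may miss that window.

Fifth, refit any extracellular potassium accumulation, starting with the old rate coefficient over C. Multiplying by C would make potassium build up too quickly.

Last, overlay soma and tuft traces from both versions, checking that calcium spikes accompany bursts but not single spikes. Repeat after making the same channel changes in each. The method has only qualitative support from one Purkinje model, so confirm your leading hits in the reconstruction, and validate synaptic responses separately if you add synapses.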